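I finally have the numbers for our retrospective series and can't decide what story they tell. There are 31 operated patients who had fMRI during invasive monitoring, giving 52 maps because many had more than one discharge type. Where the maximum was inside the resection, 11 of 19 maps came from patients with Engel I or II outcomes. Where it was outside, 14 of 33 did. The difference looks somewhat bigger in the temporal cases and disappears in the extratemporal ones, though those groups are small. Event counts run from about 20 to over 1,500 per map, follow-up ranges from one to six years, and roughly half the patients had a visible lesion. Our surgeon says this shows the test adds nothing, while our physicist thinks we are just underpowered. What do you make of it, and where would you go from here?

Your physicist is closer, but the series is inconclusive, and your "outside" group may hide an effect. Removing no activation suggests a poor outcome, whereas patients can do well when a weaker cluster is removed, possibly because electrode signal loss demotes the important one. This may not hold everywhere, so check those groups' outcomes separately at several thresholds.

Good outcomes accompany 58% versus 42% of maps, a difference of about 15 points with a 95% interval of roughly minus 12 to plus 40. That allows both no value and a useful effect. Even this overstates your precision, because 52 maps share only 31 outcomes, and one patient can count on both sides.

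I'd reanalyse with one row per patient, fixing the rules first:

- Among maps with a clearly dominant positive peak, choose one blind to outcome and resection, such as that for the most frequent discharge type. Use "all maxima resected" as a sensitivity analysis.
- Compare "peak resected" with "no significant cluster resected". Tabulate "peak spared, its cluster partly resected" and "only weaker clusters resected" separately as indeterminate, pooling only as a sensitivity analysis.
- Assess outcome at one year, which everyone has. Report Engel I as well as your original I or II grouping.
- Give the difference, sensitivity, specificity and predictive values with intervals, using Fisher's exact test.
- Keep lobe, lesion status and event count descriptive. These numbers cannot support a temporal-only claim or much adjustment.

Whether the test adds anything is a separate question, so tabulate whether each maximum agreed with the seizure onset zone and whether that zone was resected. The patients where they disagreed will be the most informative.

I'd write this up as a preliminary estimate with a patient-level table, then pursue pooling across centres. Detecting a 15-point difference with 80% power would take over 300 patients.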